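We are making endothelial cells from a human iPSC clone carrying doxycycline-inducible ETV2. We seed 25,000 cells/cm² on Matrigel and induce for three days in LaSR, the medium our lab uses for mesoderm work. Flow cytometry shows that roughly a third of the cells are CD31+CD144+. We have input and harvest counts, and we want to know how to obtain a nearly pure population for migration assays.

Purity equals E/(E + U), where E counts endothelial cells and U counts unconverted survivors. Yield equals E divided by cells seeded. Endothelial cells can multiply later, so induction should maximize purity even at the expense of yield.

Doxycycline alone does not fix that fraction, because the base medium matters greatly. Expect about a third in LaSR, four fifths in mTeSR and over nine tenths in plain DMEM/F12. Insulin, present in LaSR's Advanced DMEM/F12 base, lowers purity, although mTeSR contains it too. Unsupplemented medium may shrink U, but this is unproven.

Therefore, induce for three days in plain DMEM/F12 with only 1 µg/mL doxycycline. Since numbers will fall, growing room is unnecessary. Seed 100,000–300,000 cells/cm² the previous day in mTeSR with ROCK inhibitor.

Then increase E by replating on collagen IV at 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Results differ between laboratories, so measure both purity and yield at three densities in that range, keeping LaSR controls.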